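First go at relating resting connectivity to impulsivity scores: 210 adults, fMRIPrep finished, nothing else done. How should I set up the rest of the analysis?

I'd denoise with XCP-D, extract connectivity from a standard atlas, and test a few connections chosen in advance. With 210 people you have about 80% power for a correlation of 0.19 in a single test, and most connectivity associations with traits are smaller, so keeping the question narrow matters.

- Check the fMRIPrep reports for poor registration and signal loss, especially in orbitofrontal cortex and ventral striatum.

- Preregister one primary impulsivity score, your connections and your exclusions. Ventral striatum to ventromedial prefrontal cortex is a reasonable choice for reward-related impulsivity.

- Use the 36-parameter confound model, a 0.01 to 0.08 Hz filter and censoring above 0.3 mm framewise displacement, requiring at least five clean minutes. XCP-D coordinates these steps so that filtering doesn't reintroduce noise.

- Extract unsmoothed time series using Schaefer 200 plus subcortical regions, available together as the 4S256 atlas, and Fisher-transform the correlations.

- Regress each chosen connection on impulsivity, age, sex, mean displacement and site if relevant. Apply Holm correction and report effect sizes with confidence intervals.

Before those tests, correlate impulsivity with head motion. Impulsive people tend to move more, which can create a convincing false result and make your exclusions selective. Steady jitter and rare jerks can share a mean, so include the displacement trace's spread, skewness, maximum, frequency balance and Hurst index (persistence), though the last two are noisy in short scans. Afterwards, refit with about five principal components of the standardised motion features, including the mean, adding more if the features still predict residual connectivity. Report both models, since adjustment can remove real trait variance. Also see whether the estimates hold with 0.2 mm censoring and with aCompCor in place of global signal regression.

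If you have no anatomical hypothesis, use averages within and between the seven cortical networks, giving 28 tests with false discovery rate correction. The network-based statistic is better for finding a connected set of weak effects, though it won't establish any single connection. If prediction is the aim, use ridge regression with nested cross-validation, keeping confound adjustment and feature selection within the training folds, and expect modest accuracy.

Run five people through first, and confirm that a posterior cingulate seed gives a recognisable default mode map. That catches many setup errors before you process everyone.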